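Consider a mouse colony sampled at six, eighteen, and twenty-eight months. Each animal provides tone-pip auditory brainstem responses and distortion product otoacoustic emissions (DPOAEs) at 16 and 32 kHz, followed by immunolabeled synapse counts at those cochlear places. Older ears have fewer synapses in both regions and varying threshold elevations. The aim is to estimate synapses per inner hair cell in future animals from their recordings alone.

Wave 1 sums the synchronized firing of auditory nerve fibers, each driven by one synapse. Its amplitude is therefore roughly the local synapse count times the average contribution per fiber, plus activity from elsewhere and noise. Solving for count suggests a straight line in amplitude.

Outer hair cells influence the contribution per fiber, which motivates the conventional 80 dB SPL stimulus. But loud tones also recruit distant regions, enlarging the part of the signal that does not come from the counted place. Fiber loss may also affect weaker responses more. The mechanism remains unsettled, but in practice the balance favors 60 dB SPL for broad loss. Expect errors near two synapses, about half a synapse less than at 80.

1. Measure wave 1 at 60 dB SPL. Since averaging suppresses noise without widening excitation, give faint responses more sweeps before more sound. Keep 70 and 80 as individual alternatives if available. A slope brings the loud responses back in and adds no accuracy.
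2. At matched frequencies, fit N = b0 + b1 × amplitude + b2 × D. Here N is the count and D is DPOAE threshold, or DPOAE level at L2 = 40 dB SPL. Omitting D costs little.
3. Treat an envelope following response as optional, because wave 1 at 60 already does about as well. To include one, present full-depth, 1000 Hz rectangular modulation with a 25% duty cycle at 70 dB SPL. Calculate 20 log10(A1 + A2 + A3 + A4 + A5) from the first five multiples of the modulation rate, leave it unnormalized for noise floor, and retain D.
4. Because measurements from one mouse are correlated, group by animal in repeated ten-fold cross-validation, selecting levels inside training folds. Demand lower root-mean-square error than a constant or D alone gives, and examine residuals across thresholds, frequencies, and any exposure histories.

This last step tests a choice supported in just one strain. The equation does not extend to recent focal injury, and its accuracy does not prove specificity for synapses.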